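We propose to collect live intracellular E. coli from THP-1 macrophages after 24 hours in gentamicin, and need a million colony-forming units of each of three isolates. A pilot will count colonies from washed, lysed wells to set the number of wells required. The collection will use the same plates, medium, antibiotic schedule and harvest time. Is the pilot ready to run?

This is a single count of one compartment, which reflects how fast things leave as well as how fast they appear or perish. Paired sister cells in the mouse brain likewise stay common after division has nearly ceased, probably because they stop moving apart. With gentamicin, an isolate that leaves macrophages alive is killed outside, and can seem efficiently cleared even when the culture looks healthy.

That error, however, requires someone to read the count as killing. You are asking only how many live bacteria a well supplies, and any that exit in the pilot will also exit during the collection. The lysate count is exactly the quantity needed. Run the pilot as written, and divide a million by each isolate's yield per well.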